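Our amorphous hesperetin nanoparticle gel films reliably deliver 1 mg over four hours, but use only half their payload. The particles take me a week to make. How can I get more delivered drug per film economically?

My best bet is to make the film release more of what it already holds, starting with a thinner, more porous or faster disintegrating matrix. Adding particles could even cut delivery below your 1 mg, because drug that dissolves faster than it escapes a persistent gel can precipitate inside.

First, move a spent film into fresh medium and examine another under crossed polarisers. What you see decides the fix.

1. If release continues slowly without crystals, the gel is the barrier. Spread the same dose at half the thickness over twice the area, if size allows. Otherwise, replace about 20% of the polymer with mannitol or use a lower viscosity grade.
2. If crystals appear and little more comes out, hesperetin is crystallising in the wet gel. Try a lower loading or a faster disintegrating matrix such as hydroxypropyl starch, rechecking uniformity and storage stability. Replacing 10 to 20% of the polymer with HPMC or PVP may help, but don't rely on it while the gel persists.
3. If release jumps in fresh medium, your test is solubility limited. Increase the volume to at least three times that needed to dissolve the dose. If the application site is similarly short of fluid, try hydroxypropyl beta-cyclodextrin in the film.

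Screen handling and disintegration time with blanks, then cast small pieces in individual wells to avoid offcuts. Four variants and a control in triplicate need about 30 mg of drug. Compare milligrams delivered and assay the residue. Reaching 75% would give you 1.5 mg with no extra particles, and if nothing helps, longer wear is the cheapest fallback, provided release is still climbing at four hours.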